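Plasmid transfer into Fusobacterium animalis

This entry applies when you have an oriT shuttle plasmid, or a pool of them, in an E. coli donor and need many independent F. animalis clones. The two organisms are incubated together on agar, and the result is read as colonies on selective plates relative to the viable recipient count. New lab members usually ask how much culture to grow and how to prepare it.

Untreated matings deliver just 10 to 100 transconjugants per billion recipients.

1. Divide your target clone number by that rate to size the culture, because small matings often yield nothing.
2. Incubate the recipients in 12% ethanol for 15 minutes, because this can boost transfer around fourfold. Do not count on 42°C heat to do the same.
3. Wash before mixing, so that no ethanol reaches the donor.
4. Run untreated portions alongside and compare total colonies, because the benefit is documented for only one strain and killing could erase it.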